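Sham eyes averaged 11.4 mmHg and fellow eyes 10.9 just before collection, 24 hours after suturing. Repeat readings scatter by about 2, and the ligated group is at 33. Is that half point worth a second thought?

No. Half a millimetre is well within your reading scatter and trivial beside the roughly 22 mmHg rise in the ligated group. Even if it were a real effect of sham surgery, both values are normal. Report the means with their spread and carry on with the samples.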